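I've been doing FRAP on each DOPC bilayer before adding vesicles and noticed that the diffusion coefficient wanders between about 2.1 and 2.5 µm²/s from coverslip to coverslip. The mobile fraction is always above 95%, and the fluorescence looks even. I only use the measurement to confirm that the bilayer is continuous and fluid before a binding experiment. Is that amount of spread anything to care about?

No, that spread is nothing to worry about. Values of 2.1 to 2.5 µm²/s are typical for DOPC on glass, and a variation of about 10% either side of the mean is normal between coverslips. Small differences in the glass surface, room temperature and the fitted bleach radius easily account for it. The radius enters the calculation squared, so a 5% error there shifts the diffusion coefficient by about 10%.

For your purpose, the mobile fraction and even fluorescence are the more useful readouts. Recovery above 95% with a uniform image shows that the bilayer is fluid and connected over the area you bleached, so go ahead with the binding experiments.

I would only remake a bilayer if the mobile fraction fell below about 90%, the diffusion coefficient dropped well outside your usual range (say, below 1.5 µm²/s), or you saw dark patches or many bright puncta that survived rinsing. In that case, freshly cleaned glass and a new batch of vesicles usually fix it.

Keep the bleach settings the same and note the value for each coverslip, so that any real drift is easy to spot. It also helps to bleach away from the area where you will measure binding, which keeps any photodamage out of your data.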